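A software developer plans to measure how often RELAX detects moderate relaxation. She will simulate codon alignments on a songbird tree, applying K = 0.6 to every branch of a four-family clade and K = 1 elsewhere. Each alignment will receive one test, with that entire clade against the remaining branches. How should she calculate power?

Start from how the sequences arise. Each reference dN/dS category ω becomes ω^K on a test branch, and RELAX fits one exponent to all such branches. When families have exponents on opposite sides of 1, that fit misrepresents some of them, and they need individual tests. Her simulator gives every branch in the clade ω^0.6, so the shared exponent is correct by construction. She should run the single test as planned and calculate power as the number of alignments with p < 0.05 and fitted K < 1, divided by the number simulated.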